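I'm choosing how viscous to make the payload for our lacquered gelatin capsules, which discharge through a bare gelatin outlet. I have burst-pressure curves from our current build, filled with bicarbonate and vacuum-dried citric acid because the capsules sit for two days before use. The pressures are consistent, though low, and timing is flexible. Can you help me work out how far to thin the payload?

Hold off on thinning, since you may be able to double your pressure. Dried acid lacks water that speeds the reaction, and wet gelatin seems to lose strength while it waits. Switch to undried monohydrate, assemble and heat-seal in foil at 15–19% relative humidity, and store at room temperature without desiccant. If dried acid proves unavoidable, protect the outlet with an enteric coat while pressure builds in acidic fluid. Evidence is sparse, so measure at least five fresh and five two-day-old capsules, then choose the viscosity from the stored capsules' pressures.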